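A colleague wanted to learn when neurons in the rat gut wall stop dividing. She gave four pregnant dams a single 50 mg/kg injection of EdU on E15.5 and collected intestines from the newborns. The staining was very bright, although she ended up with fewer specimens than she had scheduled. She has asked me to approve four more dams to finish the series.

Reduce the dose to 25 mg/kg before expanding the order. Above about that level, a single EdU injection can lower the number of rat pups born, so repeating the procedure may repeat the shortfall. Four litters cannot establish the cause, but her bright staining suggests there is signal to spare. Doses of 10 to 25 mg/kg generally preserve litter size and mark brain neurons well. She should confirm that gut neurons are equally readable in a small first batch, compare live births with colony records, and only then decide how many more dams she needs.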